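**Combining expansion dates across sites**

An assumption that a fit cannot revise gets paid for by the parameters that it can. In molecular simulation, for instance, a free energy curve may be fitted with its noise pinned at the sampling error. Any further mismatch must then count as signal, so the curve turns spuriously rough. Longer runs don't remove that mismatch, because it belongs to the model.

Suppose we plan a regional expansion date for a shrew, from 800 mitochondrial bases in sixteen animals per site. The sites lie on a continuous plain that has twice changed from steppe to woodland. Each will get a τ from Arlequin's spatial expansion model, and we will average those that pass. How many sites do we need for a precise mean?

Replication here repeats a built-in choice, and repetition can't cancel an error of structure. The pinned quantity is the count of expansions, and τ does the compensating. If pairwise differences have two nonzero peaks, τ tends to follow the locally dominant one, even in passing fits. More sites could give a tight mean for a time when nothing happened. Unlike the noise level, this count can't simply be freed in the fit, so settle it before budgeting:

1. Overlay observed and expected distributions for initial sites with at least ten sequences.
2. Pool those sites, and check whether the pooled peaks recur within them.
3. If one nonzero peak is consistent and fits, use τ and its bootstrap interval to plan sampling.
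4. If two recur, don't average. Compare 1,000 simulations each of one and two expansions, and plan around a separate, provisional date for each supported peak.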